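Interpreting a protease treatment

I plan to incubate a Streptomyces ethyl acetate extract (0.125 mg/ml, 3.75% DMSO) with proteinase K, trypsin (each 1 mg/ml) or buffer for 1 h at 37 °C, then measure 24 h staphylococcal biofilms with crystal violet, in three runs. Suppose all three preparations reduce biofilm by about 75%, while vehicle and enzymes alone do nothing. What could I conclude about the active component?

The obvious reading is that the active component is not a protein. The extract reduces biofilm by about 75% whether or not it has been exposed to protease, and the controls show that neither the solvent nor the enzymes produce that effect. The enzyme controls are useful because proteases can disperse some staphylococcal biofilms, which could otherwise have concealed a loss of extract activity.

This reading would fail if the enzymes had not worked, and the DMSO carried in with the extract is a natural suspect. It would have to inactivate both proteases almost completely, though, and 3.75% is far too little for that. Trypsin and proteinase K both work in a few percent DMSO, which is routinely used to dissolve their assay substrates, and proteinase K tolerates much harsher conditions, including SDS and urea. There is also a large margin. At 1 mg/ml, each enzyme outweighs the entire extract eightfold, whereas an ordinary digest uses roughly one part enzyme to fifty parts protein. Even if the solvent halved their activity, an hour at 37 °C should be ample to digest a susceptible protein. The preparation points the same way, since ethyl acetate recovers small, moderately lipophilic compounds and leaves most proteins in the aqueous phase or at the interface.

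The straightforward reading therefore holds. You could conclude that the activity resists trypsin and proteinase K and is very likely due to a non-protein secondary metabolite. That category includes the small cyclic or heavily modified peptides that Streptomyces often makes, so a suitable description is "a protease-resistant, ethyl acetate-extractable component, probably a small molecule".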